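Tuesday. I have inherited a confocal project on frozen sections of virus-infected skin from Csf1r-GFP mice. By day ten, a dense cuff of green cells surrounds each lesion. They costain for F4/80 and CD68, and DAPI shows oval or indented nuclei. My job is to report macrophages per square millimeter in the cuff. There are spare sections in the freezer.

I can't name these cells yet. Ly6G+ cells, probably not monocyte-derived, can show all four features and accumulate after monocytes, so neither imaging nor late sampling excludes them. That evidence is mostly from one viral model, so I'll check ours.

I'll stain spare sections for Ly6G (1A8, since Gr-1 also binds Ly6C), Ly6C and F4/80, then count Ly6G+ and Ly6G− green cells separately in z-stacks. Only Ly6G− cells can enter my monocyte/macrophage tally. Sections from separate CX3CR1-GFP mice would help assess origin. Meanwhile, I'll write "Csf1r-reporter-positive myeloid cells."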